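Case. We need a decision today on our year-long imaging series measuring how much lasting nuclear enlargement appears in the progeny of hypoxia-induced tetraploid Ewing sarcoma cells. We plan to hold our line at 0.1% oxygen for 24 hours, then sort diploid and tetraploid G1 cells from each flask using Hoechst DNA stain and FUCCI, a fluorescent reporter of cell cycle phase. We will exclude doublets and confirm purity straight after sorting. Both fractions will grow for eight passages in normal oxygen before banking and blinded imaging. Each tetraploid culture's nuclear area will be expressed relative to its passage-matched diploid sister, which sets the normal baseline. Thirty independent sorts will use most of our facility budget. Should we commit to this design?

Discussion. Your result will be a ratio, so I looked at what could move either half of it. Diploid G2 cells and doublets both carry tetraploid amounts of DNA, but FUCCI and doublet exclusion largely deal with them. Fluorescent proteins need oxygen to mature, which could dim the reporter, though requiring a positive G1 signal should mainly cost you yield. Hoechst and sorting can stress cells, but both fractions receive them, so they are unlikely to explain a large difference.

The diploid sister is more troubling. It has also spent 24 hours at 0.1% oxygen and then been reoxygenated, which can cause replication stress, DNA damage and lasting chromatin changes. Being diploid on sorting day does not make its descendants normal. They could enlarge their nuclei or double their genomes during the next eight passages, and an immediate purity check cannot see that coming. If tetraploid progeny ended up 50% larger than untreated cells and diploid progeny 20% larger, you would report 25%. If both enlarged equally, you would report nothing.

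I cannot say that your diploids will change. I am confident, though, that this design could not tell you if they did, and thirty sorts would repeat the same bias with greater precision. The sisters are a good comparison for the added effect of tetraploidy after hypoxia, but you are asking them to define normal as well.

The tetraploid side can drift too. A few faster-growing diploid contaminants could take over in eight passages, making enlargement seem to fade even though true tetraploid descendants stayed large. Measuring DNA content at banking would flag cultures that have returned toward diploidy, although it would not by itself separate overgrowth from chromosome loss.

So do not commit as written. Split each starting culture to include a normoxic flask, and take its diploid G1 cells through the same staining, sorting, passaging and blinded imaging. Express both hypoxic fractions against that baseline, and recheck ploidy at banking. Commit today to that version, paying for it by cutting to about twenty sorts.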